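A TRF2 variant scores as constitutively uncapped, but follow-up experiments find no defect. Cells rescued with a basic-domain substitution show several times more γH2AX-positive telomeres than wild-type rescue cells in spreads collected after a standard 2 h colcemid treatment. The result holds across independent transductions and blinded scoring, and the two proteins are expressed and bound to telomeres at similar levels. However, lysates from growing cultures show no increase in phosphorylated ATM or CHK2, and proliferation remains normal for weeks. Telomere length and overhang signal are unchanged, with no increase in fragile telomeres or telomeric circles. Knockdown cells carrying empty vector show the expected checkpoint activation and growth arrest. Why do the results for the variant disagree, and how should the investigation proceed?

Most likely the variant caps telomeres normally in interphase but loses protection unusually quickly in colcemid. Mitotic arrest causes Aurora B-dependent telomere deprotection after about four hours, so foci at 2 h are usually read as inherited from interphase. But the basic domain helps protect t-loop junctions, and a single substitution there, at Ser62 for example, can apparently shorten that lag enough for 2 h to suffice. Your blots and growth curves sample unarrested cells, and the empty-vector control only shows that they can detect severe uncapping.

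First, score telomeric γH2AX or 53BP1 foci in about 50 untreated interphase nuclei per line, checking that empty vector raises them and wild type suppresses them. Alongside, compare variant and wild-type rescues after 0, 0.5, 1, 2, 6 and 24 h of colcemid. Include parental cells to show the normal response, which overexpressed TRF2 suppresses. Collect the untreated metaphases by shake-off from several flasks, and clear existing mitotic cells before treating the rest. Score 30 to 50 metaphases per condition blind in three experiments, alongside live imaging of mitotic duration. Compare lines within each assay, since nuclei and spreads resolve foci differently.

- If the variant is sensitised to arrest, it will match wild type in interphase and untreated mitoses, then accumulate foci faster. Subtracting its 2 h count as background would understate the mitotic damage.
- If it is mildly uncapped all the time, foci will be elevated in interphase and untreated mitoses. A few deprotected telomeres can escape bulk phospho-ATM blots and permit growth without appreciable CHK2 activation.
- If it loses protection in every mitosis, untreated metaphases will have excess foci, with few in S and G2 cells. Score G2 separately, as unstaged nuclei could hide a brief late defect.
- If it prolongs mitosis, imaging will show the delay, and matching time in arrest should remove the difference. Normal growth makes this less likely.

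If the effect depends on arrest, reproduce it with taxol or an Eg5 inhibitor, then test suppression with about 40 nM hesperadin. Check that cells remain arrested, because mitotic slippage can masquerade as rescue. BLM depletion would test whether t-loop unwinding is involved. If the substitution affects or mimics a phosphorylation site, compare alanine and phosphomimetic versions. Opposite effects support regulation by phosphorylation, while matching defects may only mean the residue tolerates neither change. Should the time course be ambiguous, wash out the drug and look for telomeric 53BP1 and p21 induction in G1 daughters.

Until then, I'd describe the variant as showing increased telomeric γH2AX after colcemid and drop "constitutively uncapped".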